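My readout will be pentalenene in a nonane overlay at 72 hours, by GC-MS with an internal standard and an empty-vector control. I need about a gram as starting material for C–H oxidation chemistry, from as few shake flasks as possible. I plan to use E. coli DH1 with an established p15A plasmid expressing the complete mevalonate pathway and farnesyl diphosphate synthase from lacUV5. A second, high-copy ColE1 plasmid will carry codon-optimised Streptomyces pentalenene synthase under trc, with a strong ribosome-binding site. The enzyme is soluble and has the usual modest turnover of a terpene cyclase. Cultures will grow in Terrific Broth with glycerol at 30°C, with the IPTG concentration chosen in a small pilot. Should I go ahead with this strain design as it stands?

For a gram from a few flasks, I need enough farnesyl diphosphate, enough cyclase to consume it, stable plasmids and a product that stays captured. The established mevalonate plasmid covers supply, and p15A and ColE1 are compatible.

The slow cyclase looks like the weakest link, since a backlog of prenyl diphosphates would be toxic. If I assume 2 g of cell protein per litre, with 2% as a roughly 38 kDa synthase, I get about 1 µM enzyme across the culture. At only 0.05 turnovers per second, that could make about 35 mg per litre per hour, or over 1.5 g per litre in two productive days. That is a ceiling built from guesses, with all the enzyme working flat out throughout. If the active amount and the rate were each half what I assumed, it would drop to about 400 mg per litre, and my flask count would depend directly on cyclase expression. So I have to ask whether trc is really as far as I can usefully push this one gene.

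No further arithmetic will tell me. The guidance here is empirical: when a mevalonate pathway supplies the substrate, high-copy trc constructs can still make too little synthase, and T7 can lift the titre from a Streptomyces enzyme by a factor of about three. The track record is thin and the gain depends on the enzyme, but it justifies one cloning step. Tuning IPTG is no substitute, since it acts on both plasmids at once.

I would therefore revise the design, placing the synthase under T7 on the high-copy plasmid and using DH1(DE3) to provide T7 RNA polymerase. The upstream genes would stay under lacUV5 on p15A. To find out whether the improvement holds in my cultures, I would pilot both synthase promoters in that background across a few IPTG levels, then set the number of flasks from the 72-hour yields.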